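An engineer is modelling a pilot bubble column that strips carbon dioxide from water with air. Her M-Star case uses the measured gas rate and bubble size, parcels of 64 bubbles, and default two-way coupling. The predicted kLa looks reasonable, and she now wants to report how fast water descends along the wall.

Why might that speed be wrong?

By default, M-Star has scaled parcel force by the square root of bubble count. Her 64 bubbles push like eight, costing roughly half the circulation.

Why does kLa give no warning?

Slower water retains bubbles longer, keeping interfacial area high.

What should she change?

She should set the third-law coupling exponent to 1, making force proportional to bubble count, and verify velocity against a run with one bubble per parcel. In an industrial column, she would need to watch for instability at that setting.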